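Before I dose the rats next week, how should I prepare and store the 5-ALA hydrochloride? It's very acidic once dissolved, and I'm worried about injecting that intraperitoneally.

Store it as dry powder, make it fresh for each session, and partly neutralise it just before injection. You're right about the acidity: unadjusted solutions are around pH 2 to 3 and irritate the peritoneum. However, 5-ALA degrades increasingly quickly towards neutral pH, so I'd aim for about pH 6 and inject within 15 to 30 minutes.

Keep the powder tightly closed, desiccated and dark, at the supplier's stated temperature, often −20 °C. It's hygroscopic, so let the bottle reach room temperature before opening. Weighing out single-session portions this week will save time.

A common dose is 100 mg/kg, which is 5 mL/kg of a 20 mg/mL solution, or 1.5 mL for a 300 g rat. For 10 mL, dissolve 200 mg in about 7 mL of sterile water. Add 1 M NaOH dropwise with stirring, expecting to use a little over 1 mL. Go slowly above pH 5, because it overshoots easily. Make up to volume, pass through a 0.22 µm filter, and cover with foil. Water is better than saline here because the neutralised solution is already roughly isotonic, and PBS alone is too weak a buffer to correct the pH.

Do a practice titration beforehand to learn how much base you need, and discard any solution that turns yellow. For staggered dosing, keep the acidic solution on ice for the day, then neutralise each portion and bring it to room temperature as needed. Record whether your dose refers to the hydrochloride, as mine does, since the salt is only about 78% 5-ALA by weight.

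If your approved protocol allows it, oral gavage avoids peritoneal irritation and mirrors clinical use, although uptake is more variable. Tail vein injection gives tighter timing but still needs pH adjustment. Whichever you choose, keep the interval to imaging fixed, typically three to four hours for brain tumours, and house the rats in subdued light for about 24 hours because they'll be photosensitive.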